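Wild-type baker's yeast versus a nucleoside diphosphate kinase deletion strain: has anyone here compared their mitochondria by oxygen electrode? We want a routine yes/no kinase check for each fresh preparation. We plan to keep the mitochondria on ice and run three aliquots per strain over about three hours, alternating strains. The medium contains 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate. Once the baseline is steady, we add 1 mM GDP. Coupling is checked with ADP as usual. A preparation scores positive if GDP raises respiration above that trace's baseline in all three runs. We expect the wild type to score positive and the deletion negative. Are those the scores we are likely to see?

The check relies on kinase outside the inner membrane converting ATP and GDP into GTP and ADP, with the ADP then stimulating respiration. Some yeast Ynk1 resides in the intermembrane space, and the medium supplies the necessary ATP, magnesium and phosphate. Turning over even part of 1 mM GDP should give a visible response in coupled wild-type mitochondria.

The harder question is whether GDP could raise respiration without the kinase. Baker's yeast mitochondria have a leak pathway that ATP and guanine nucleotides can open, which could make the deletion score positive. That pathway is favoured by low phosphate, however, and 10 mM phosphate should suppress it. There is also no UCP1-type uncoupling protein for GDP to inhibit, so an opposing fall in respiration should not mask the wild-type signal. GDP is a poor substrate for the adenine nucleotide carrier and for adenylate kinase, leaving little scope for it to substitute for ADP. Even 1% ADP contamination would supply only 10 micromolar, enough for a brief blip rather than a sustained rise.

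The strains might also differ in their ability to respond. Poorly coupled deletion mitochondria would score negative for the wrong reason, and ATP hydrolysis could lift either baseline until little room for stimulation remained. The ADP check exposes both problems. Three hours on ice may weaken coupling, but alternating the strains spreads that ageing evenly, and each trace has its own baseline. Waiting for a steady rate and requiring three rises out of three guards against drift and noise.

None of these alternatives is likely to reverse a yes/no call in this medium. I expect the wild type to score positive and the deletion negative, and recommend proceeding as planned.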